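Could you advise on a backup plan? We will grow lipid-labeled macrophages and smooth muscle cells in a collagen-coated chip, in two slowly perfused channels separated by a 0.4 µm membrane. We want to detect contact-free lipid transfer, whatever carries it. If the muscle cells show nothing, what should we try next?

Your signal has to cross a partition, and anything delayed or stopped there reads low. Coarse cellulose similarly yields too little sugar on analysis, probably because acid penetrates its packed particles slowly. Your membrane might retain large vesicles or droplets, making transfer look contact-dependent.

Inserts with those pores can miss transfer that conditioned medium reveals. That is only a suspicion for your chip, so pair it with a membrane-free test from the start. Collect 24-hour medium from washed donors, remove cells at 300 × g for five minutes, and keep floating lipid. Apply half unfiltered and half after 0.4 µm filtration. If only the unfiltered half labels recipients, investigate large carriers.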